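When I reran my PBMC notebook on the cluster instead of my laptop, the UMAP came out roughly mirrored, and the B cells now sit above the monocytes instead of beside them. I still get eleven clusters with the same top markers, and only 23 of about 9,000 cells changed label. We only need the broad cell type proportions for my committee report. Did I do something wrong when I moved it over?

No, nothing here suggests a mistake. A UMAP's orientation is arbitrary, and the placement of separate islands means very little, so B cells above the monocytes are equivalent to B cells beside them. Different package versions, numerical libraries or thread counts can change the layout and nudge a few borderline cells, even with the same random seed.

What matters has reproduced: you have the same eleven clusters, the same markers and about 99.7% of labels unchanged. Those 23 cells can shift any proportion by at most about 0.26 percentage points.

For the report, I'd do the following:

- Pick one run, preferably from the machine you'll keep using, and take all figures and numbers from it so they agree.
- Save that object with its labels and UMAP coordinates, so you can redraw figures without recomputing them.
- Record the seed and package versions, using `pip freeze` or `sessionInfo()`, for your methods.
- Merge the clusters into broad cell types and give counts and percentages, per sample if you have several.

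For future reruns, bear in mind that cluster numbers can shuffle, so glance at the markers before reusing a hard-coded list of cell type names. There's no need to make the two pictures match, and you can go ahead with the proportions you have.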